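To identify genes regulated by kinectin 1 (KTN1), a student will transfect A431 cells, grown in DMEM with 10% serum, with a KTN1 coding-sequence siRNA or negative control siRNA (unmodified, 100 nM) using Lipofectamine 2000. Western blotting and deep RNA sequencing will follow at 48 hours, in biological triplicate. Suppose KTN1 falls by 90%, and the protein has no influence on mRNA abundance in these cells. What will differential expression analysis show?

If KTN1 protein has no influence on mRNA abundance, we might expect only its own transcript to fall. So let's ask what else differs between the wells. Both receive lipid and 100 nM duplex, so transfection stress and competition for Argonaute should largely cancel.

The sequences don't cancel. Each guide also acts like a microRNA, using nucleotides 2–8 to recognise sites in 3′ untranslated regions. A given seven-base match occurs in hundreds to a thousand or more transcripts. Would the repression be large enough to see? At 100 nM, without chemical modification, we expect many responsive targets to fall by roughly 20–50%, and deep sequencing of cell-line triplicates can detect much of that range. The control siRNA represses its own targets, which will look upregulated in the KTN1 samples. Replication reinforces these effects because they recur in every transfection, and the western blot confirms knockdown without testing specificity.

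We should therefore see KTN1 strongly reduced alongside many other significant genes, probably hundreds, though fewer with a twofold cutoff. None of those would reflect loss of KTN1 protein. To expose this, we should look for seed-match enrichment among the downregulated genes, lower the dose to roughly 1–10 nM, and require agreement between independent siRNAs or rescue by siRNA-resistant KTN1.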